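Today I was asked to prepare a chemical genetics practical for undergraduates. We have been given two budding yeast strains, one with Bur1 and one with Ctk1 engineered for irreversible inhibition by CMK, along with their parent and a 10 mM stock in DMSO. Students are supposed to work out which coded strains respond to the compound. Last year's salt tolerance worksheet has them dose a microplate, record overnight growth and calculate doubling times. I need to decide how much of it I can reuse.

The worksheet assumes that one dose acts all night, and I can't count on that. CMK permanently disables the molecules it binds, yet phosphorylation in liquid can start returning within about one cell cycle. Cells probably make fresh kinase while free drug is lost, though that is unproven. My students could end up fitting the growth of recovered cells and calling them insensitive. I'll switch to agar, where a few cells share plenty of drug and can stay inhibited for days.

First I'll cool molten YPD agar and add the stock at 1:1,000 for 10 µM CMK. Control plates get 0.1% DMSO. If the Ctk1 allele is on a plasmid, I'll use selective medium.

Students will match culture densities and spot threefold dilutions beside the parent on both plates, going far enough to get separate colonies. We'll incubate at 30°C and photograph daily for two to three days.

They'll score colony size and the last dilution that grows against each strain's own DMSO control, since the mutations alone can weaken a kinase. The parent should be unaffected. Bur1 is essential, so I expect little or no growth on CMK. Ctk1 isn't, so I expect only smaller colonies. I'll add a CTK1 deletion strain and a slower set of plates at 16°C to make that clearer. If the difference is ambiguous, I'll titrate the drug in agar.

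For biochemical confirmation, I'll give log-phase cells 20 µM CMK and blot a substrate before treatment, at 15 minutes and at intervals through 90. For Bur1, Rpb1 linker phosphorylation is more specific than serine 2. Any longer liquid demonstration means trying fresh doses every 20–30 minutes, parent included, and verifying by blot.

Other labs have had mixed results, and the evidence covers few kinases. I'll rehearse both formats with our strains, including very dilute liquid cultures, before printing anything.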